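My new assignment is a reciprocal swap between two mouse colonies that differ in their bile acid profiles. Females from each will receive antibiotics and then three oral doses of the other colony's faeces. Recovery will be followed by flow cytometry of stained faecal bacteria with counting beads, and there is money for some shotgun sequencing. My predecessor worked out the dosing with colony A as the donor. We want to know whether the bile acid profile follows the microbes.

Only A into B has been worked out, and that catches my attention. B into A could fail despite antibiotics while the native community rebounds. I would then see unchanged bile acids and wrongly credit the host.

The cytometer would not warn me, because a regrown native cell counts just like a donor cell. Totals can recover within days without any transfer.

So I will spend the sequencing money on piloting both directions for four weeks, with antibiotics-only groups and concurrent untreated controls. From the untreated mice I will pick taxa that are much more abundant and prevalent in one colony than in the other. A direction passes when recipients approach the donors' count of donor markers and keep few of their own.

I must allow at least a week after gavage. If we need speed, I can pair each recipient with an untreated female donor, which takes about a day for Taconic microbiota entering depleted Jackson mice. Whether that overcomes a resistant direction is unknown, so it would need its own pilot arm.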